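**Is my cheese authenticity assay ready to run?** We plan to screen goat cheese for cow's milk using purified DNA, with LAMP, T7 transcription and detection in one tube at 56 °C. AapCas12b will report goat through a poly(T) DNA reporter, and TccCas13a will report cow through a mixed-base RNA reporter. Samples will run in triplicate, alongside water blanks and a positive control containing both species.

**Best answer**

Look at how a colour gets its meaning here. Two enzymes sit among two reporters, and you credit each signal to the enzyme you intended to produce it. But a reporter glows whoever cuts it. If one enzyme accepts more substrates than its reputation suggests, its target gets reported twice, once under the wrong name.

AapCas12b is known for cutting DNA, yet once activated it can also cut RNA reporters, including your mixed-base one. Goat DNA could therefore light the cow channel, and you would accuse an honest dairy. Both controls would pass, since the blank never activates Cas12b and the positive is meant to light everything.

Some labs have used this pair without reported interference, for unknown reasons, so test your own mixture first. Give it abundant synthetic goat target alone, run it for an hour, and compare the cow channel with a blank. If they match, keep your design.

If the channel rises, and still does with Cas13a omitted, move cow detection to HheCas13a with 1 µM poly(U) reporter, which AapCas12b spares. HheCas13a doesn't always work in one pot, so screen primers and guides for a usable signal before committing, then repeat the goat-only test.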